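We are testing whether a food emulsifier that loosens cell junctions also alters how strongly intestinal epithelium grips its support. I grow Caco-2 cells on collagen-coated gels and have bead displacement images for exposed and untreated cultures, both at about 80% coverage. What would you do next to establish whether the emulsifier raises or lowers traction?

Those displacements come from sheets that are still closing, and untreated traction can drop to roughly a third once they seal. If exposed cells stay level, your effect could change sign. This is unestablished for Caco-2, so test it.

Run both treatments together at 80% and complete closure, varying seeding while keeping timing equal. Within each independent experiment, calculate ln(exposed traction / untreated traction) at each coverage. Estimate the difference between those log ratios with a confidence interval across experiments. Finally, plot absolute traction against coverage to see which group moved.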